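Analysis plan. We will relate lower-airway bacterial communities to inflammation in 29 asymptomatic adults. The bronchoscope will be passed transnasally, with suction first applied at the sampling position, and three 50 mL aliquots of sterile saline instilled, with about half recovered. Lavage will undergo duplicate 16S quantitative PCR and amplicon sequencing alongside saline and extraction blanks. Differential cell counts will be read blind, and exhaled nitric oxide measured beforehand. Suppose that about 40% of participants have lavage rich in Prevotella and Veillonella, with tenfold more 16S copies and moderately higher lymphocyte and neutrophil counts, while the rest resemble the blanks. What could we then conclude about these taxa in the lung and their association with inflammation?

My first thought is that the lavage differs from the blanks in two ways: it has been in the lung, and its bronchoscope has crossed the throat. Subtracting blanks therefore cannot cancel carryover. At roughly 10⁸ copies per millilitre, a few microlitres of throat secretion could noticeably raise the signal in 75 mL of lavage.

But does that explain the pattern? Withholding suction limits pickup, and about 60% of participants would have undergone the same passage yet resemble blanks, so carryover is not routinely large. It could be sporadic, but then it would have to track inflammation. Microlitres of secretion would add very few neutrophils, and almost no lymphocytes, to the millions of cells recovered. Better alveolar recovery could raise copies and absolute cell counts together, so I would check cell percentages, but a tenfold difference is a lot to ask of similar return volumes.

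I would conclude that a subset of asymptomatic adults most likely carries oral-type bacterial DNA in the lower airways, consistent with microaspiration, and that this is associated with mild cellular inflammation. Carryover may contribute to individual samples but is unlikely to create that association. The data would not establish viability, residence or causation, since other aspirated material could also provoke inflammation.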